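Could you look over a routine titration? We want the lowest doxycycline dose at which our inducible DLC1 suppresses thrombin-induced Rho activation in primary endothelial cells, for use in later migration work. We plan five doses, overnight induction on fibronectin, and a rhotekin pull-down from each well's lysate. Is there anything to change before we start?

You would be choosing a dose from a grand total, although the regulator may reach only part of what you're counting. The untouched remainder can then keep the reading steady, however complete the local effect.

Work on the kinase Akt has the same difficulty. It binds so few of its target complexes that harvesting all of them shows no change, and you have to isolate the Akt-bound ones to see a difference.

Your affected fraction is Rho at the basal membrane, and your lysate mixes it with all the rest. You could get a flat dose curve, then either abandon a working construct or push expression far higher than necessary.

I would change the readout. In primary endothelial cells, DLC1 can shut off the basal response to thrombin while total RhoA-GTP climbs as usual. Put the cells on fibronectin-coated glass and express dT-2xrGBD, which relocates to active Rho, at the lowest level giving a clear control response. Follow it by total internal reflection fluorescence (TIRF), every 10 seconds, with 3 minutes of baseline. Include GFP and catalytically dead DLC1 controls. Then plot the signal at 2 minutes, divided by baseline, against dose, and take the lowest dose that reproducibly flattens the rise.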